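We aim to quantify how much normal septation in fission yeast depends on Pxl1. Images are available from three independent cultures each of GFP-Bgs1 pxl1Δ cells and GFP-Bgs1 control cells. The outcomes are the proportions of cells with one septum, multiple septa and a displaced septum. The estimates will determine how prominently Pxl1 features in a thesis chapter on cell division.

The primary estimate will come from an additional pair of strains with untagged Bgs1. GFP-Bgs1 partially corrects pxl1Δ septation and sliding defects, while controls have little to correct. The existing comparison is thus probably too small despite its matched tags.

1. All four strains, otherwise identical, will be grown together in replicate experiments and stained with Calcofluor White.
2. Singly septated and multiseptated cells will be counted separately. Roughly half of untagged mutant cells should be septated, and a much lower tagged fraction would suggest rescue.
3. Percent displacement will be 100 × (L/2 − d)/L, for length L and nearest-tip distance d. We will report its distribution and the fraction exceeding 10%.
4. Bias in each frequency will be (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval across experiments. Negative values indicate suppression. This check matters because the evidence covers only one construct.

Should untagged strains prove unobtainable, the chapter will name the background, present the effect as a probable underestimate, and avoid calling Pxl1's role minor.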